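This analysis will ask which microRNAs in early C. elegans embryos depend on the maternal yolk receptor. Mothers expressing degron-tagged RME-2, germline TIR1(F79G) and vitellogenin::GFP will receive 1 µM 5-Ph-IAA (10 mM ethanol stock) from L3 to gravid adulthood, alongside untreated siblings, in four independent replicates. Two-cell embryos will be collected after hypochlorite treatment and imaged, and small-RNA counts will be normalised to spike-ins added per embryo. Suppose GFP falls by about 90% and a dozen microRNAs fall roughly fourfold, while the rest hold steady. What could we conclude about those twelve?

The roughly 90% fall in embryonic GFP will show that yolk uptake has been strongly reduced, as expected when RME-2 is degraded. Because spike-ins are added per embryo, a fourfold fall will represent less microRNA in each embryo. The steady majority argues against general RNA loss or poorer recovery, and sampling at two cells, before substantial zygotic transcription, means we are measuring what was deposited.

Untreated siblings receive neither inducer nor solvent, so we should consider whether the treatment itself could impair yolk transport. The stock is diluted 10,000-fold, leaving only 0.01% ethanol. The 5-Ph-IAA is at 1 µM, roughly a thousandth of the concentration used for conventional auxin, and is matched to the engineered TIR1. To mislead us, it would have to shut down most yolk delivery by an unrelated route at that low dose, while the mothers continued making embryos. That is implausible, whereas removing the yolk receptor directly predicts the loss. It does not change the interpretation.

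Provided the decreases are consistent across the four replicates and survive correction for multiple testing, we will conclude that these twelve microRNAs depend on maternal RME-2 for their normal abundance in early embryos. Delivery with yolk is the natural explanation, although this experiment measures dependence and does not establish physical carriage. About three quarters of their normal embryonic amount is lost when the receptor is depleted.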